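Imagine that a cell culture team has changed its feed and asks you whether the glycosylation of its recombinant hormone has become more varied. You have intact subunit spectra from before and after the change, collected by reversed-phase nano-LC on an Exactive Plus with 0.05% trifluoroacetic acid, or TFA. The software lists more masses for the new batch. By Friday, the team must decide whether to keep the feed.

Rerun both batches with All Ion Fragmentation, or AIF, at its minimum of 10 eV. Some of those masses may be ordinary glycoforms carrying TFA, and until you remove it, you cannot say what the feed did.

You might ask why we don't just turn up in-source collision-induced dissociation. After all, the acid is bound noncovalently. Well, on this instrument you can go all the way to 100 V and still have roughly a third adducted, while minimum AIF leaves a few percent. Those settings don't share a scale. AIF uses the nitrogen-filled collision cell, which may transfer energy better. The evidence is slim, and the source does work elsewhere, so try it on and off before relying on it.

To score your runs, pick a strong, a medium and a weak glycoform. For each, add the three tallest isotope peaks across the three strongest charge states. Do the same for satellites at n times 113.993 divided by the charge, with n from one to three. Follow unadducted intensity and the adducted-to-unadducted ratio in triplicate.

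Now consider the solvent. Halving TFA helps signal but leaves adducts, and they also survive blending with difluoroacetic acid, DFA. If you can give up some resolution, switch completely to 0.05% DFA. Together with AIF, that can make adducts practically disappear. Use 96.002 for the satellites, and pick your charge states again, because they move up by about one. Going to 0.1% may recover separation at the cost of weak glycoforms.

Keep whichever condition yields the most clean, non-overlapping isotope patterns above a fixed threshold, say 10,000, in all three runs. Then compare AIF on and off for extra sialic acid loss, 291.095 daltons. An unchanged charge distribution is only indirect comfort. Now you can compare the feeds under identical conditions, remembering that your compositions are proposals.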